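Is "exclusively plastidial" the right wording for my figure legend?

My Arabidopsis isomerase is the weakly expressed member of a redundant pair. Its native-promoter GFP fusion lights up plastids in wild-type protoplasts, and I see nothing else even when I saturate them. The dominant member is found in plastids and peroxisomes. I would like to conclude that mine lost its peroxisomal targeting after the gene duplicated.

**Best answer:** That legend could assign a dual-targeted enzyme to one organelle and propose an evolutionary loss that never happened. Every cell you imaged contained the dominant paralog, whose presence can leave a scarce protein undetectable in one compartment. Saturating the plastids does not rule this out.

The key test is to put the same construct into a confirmed knockout of the dominant gene, with wild type transfected alongside. Back it up with a strong-promoter fusion in wild type. Make sure the tag leaves any peroxisomal targeting signal accessible.

Include a peroxisome marker, marker-only cells of each genotype for background, and the tagged paralog as a positive control. Roughly 24 hours later, collect single optical sections at matched settings and count the proportion of cells with labeled peroxisomes.

Labeling in both tests argues that targeting was retained, although it does not give the wild-type amount. Labeling only under the strong promoter could be mistargeting. If neither shows it, write "detected in plastids under these conditions." The approach has little precedent, so consult wild-type peroxisome proteomics either way.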